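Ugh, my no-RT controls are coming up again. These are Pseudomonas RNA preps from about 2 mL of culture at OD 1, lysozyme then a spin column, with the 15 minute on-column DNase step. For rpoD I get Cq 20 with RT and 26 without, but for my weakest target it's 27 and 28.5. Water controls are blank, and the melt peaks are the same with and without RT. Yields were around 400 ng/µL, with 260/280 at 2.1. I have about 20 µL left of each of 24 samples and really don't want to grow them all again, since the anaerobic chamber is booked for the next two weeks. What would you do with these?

I'd treat them again with DNase in solution, with no need to regrow. This looks like residual genomic DNA, contributing about 2% of your rpoD signal but 35% for the weakest target.

Take 10 µL (4 µg) into a 50 µL TURBO DNA-free reaction with 1 µL enzyme for 30 minutes at 37 °C, then add another 1 µL for 30 more. Finish with the inactivation reagent, avoiding carryover, or use a cleanup column. Skip heat inactivation, since heating with magnesium fragments RNA.

Try two samples first, then treat all 24 identically, requantify and make fresh cDNA. Aim for a gap of at least five cycles on the weak target. If it falls short, repeat the digest after column cleanup. Expect that target's Cq to rise slightly once the DNA is gone.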